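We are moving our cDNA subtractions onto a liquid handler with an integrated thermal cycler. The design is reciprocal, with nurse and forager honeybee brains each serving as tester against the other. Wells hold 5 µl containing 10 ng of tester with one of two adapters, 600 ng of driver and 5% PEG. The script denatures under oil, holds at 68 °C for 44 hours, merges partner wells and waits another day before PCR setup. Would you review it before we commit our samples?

Your script needs a PEG dispense when the wells merge. During a 44-hour hold, single strands become so scarce that annealing almost stops. Merging identical buffers concentrates nothing, so the hybrids with two different adapters that PCR needs may stay below detection. Both directions could come out blank, and extra cycles are no dependable remedy.

Program the addition as merged volume × (target − current)/(stock − target). With a 40% stock and a 15% target, each merged well needs 10 × (15 − 5)/(40 − 15) = 4 µl. Pipette slowly because the stock is viscous, deliver it beneath the oil and mix. Keep the block at 68 °C for the next 24 hours, with no second denaturation. Follow with dilution, end filling and nested suppression PCR.

The failure point, roughly 18 hours at unchanged PEG, rests on limited evidence and may differ for bee cDNA. Use spare wells to cross holds of 8, 24 and 44 hours with and without the dispense. Adopt whichever reliably amplifying setting best enriches a tester-only spike.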